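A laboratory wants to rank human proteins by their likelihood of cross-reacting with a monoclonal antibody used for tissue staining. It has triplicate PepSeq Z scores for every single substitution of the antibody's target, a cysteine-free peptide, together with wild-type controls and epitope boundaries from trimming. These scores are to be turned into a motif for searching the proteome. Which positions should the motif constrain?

A Z score measures how strongly a barcoded peptide is recovered above background, and recovery depends on more than antibody contacts. Flanking changes can move it substantially either way. A lone cysteine tends to lower it wherever it sits, although one might expect dimerisation to improve capture. As a rough model, write:

Variant Z / wild-type Z ≈ contact effect × context effect × cysteine factor.

The last factor is one for variants without cysteine. In the flanks, the contact effect is also one, so the spread of non-cysteine ratios there measures context alone. Because context has no consistent direction, taking a median across positions approximately isolates the remaining term:

Cysteine factor ≈ median(flanking cysteine-variant Z / wild-type Z).

Estimate this yourself, since the evidence for the penalty covers few antibodies.

It follows that a motif built from raw ratios would encode false flanking preferences and could discard real cross-reactors. An essential residue, however, should resist most replacements. Constrain only positions inside the trimmed epitope where most substitutions abolish binding, for example at least 12 of 19 with mean Z below 5 for a strong parent.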